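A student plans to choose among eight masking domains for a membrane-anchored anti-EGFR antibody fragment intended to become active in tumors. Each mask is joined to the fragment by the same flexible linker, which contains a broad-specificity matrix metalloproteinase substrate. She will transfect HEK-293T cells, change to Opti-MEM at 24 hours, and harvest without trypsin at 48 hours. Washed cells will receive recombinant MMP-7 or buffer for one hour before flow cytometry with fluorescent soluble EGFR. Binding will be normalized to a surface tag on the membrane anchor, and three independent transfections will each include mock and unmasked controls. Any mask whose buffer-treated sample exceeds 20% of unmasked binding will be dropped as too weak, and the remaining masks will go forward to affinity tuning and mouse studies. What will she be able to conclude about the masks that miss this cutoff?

A buffer-treated sample is meant to show how well an intact mask blocks binding, but it has only been spared the added protease. Its linker has already spent up to two days exposed to living cells. HEK-293T cells have their own metalloproteinases, including surface enzymes such as ADAM10 and ADAM17, and a broad-specificity substrate may be cut by these too, although results differ between labs on whether these cells cleave such linkers. The change to Opti-MEM adds to the risk, because it removes serum protease inhibitors such as alpha-2-macroglobulin for the final 24 hours.

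Consider two constructs that each give 30% of unmasked binding. In one, every mask is attached but blocks poorly. In the other, the mask blocks almost perfectly, but has been cut from 30% of the molecules and washed away. The anchor tag is retained in both cases, so normalization cannot separate them. Both could also show increased binding after MMP-7, and three transfections would simply reproduce the ambiguity.

It is tempting to argue that a shared linker makes this background equal for all eight. However, each mask can hold the linker in a more or less exposed position. Even equal cleavage would matter, since the cutoff is absolute and a common background could push good masks over it.

Other explanations are less troubling. Harvesting without trypsin avoids cutting the linker at that step, the tag corrects for differences in surface expression, and mock cells reveal nonspecific staining. The cells' own EGFR could occupy some fragments, but it should be scarce compared with the overexpressed construct.

She can therefore conclude that a failing construct is leaky in these cells, but not that its mask is weak. That limit is certain, although how much cleavage actually occurs is unknown. The distinction matters because premature cleavage calls for a better linker, and discarding the mask could lose her best candidate.

Before dropping any mask, she should retest it alongside a version with a noncleavable linker of the same length and flexibility. If binding falls below 20%, cleavage was the likely cause and the mask should stay. If binding remains high, she can reasonably drop it.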